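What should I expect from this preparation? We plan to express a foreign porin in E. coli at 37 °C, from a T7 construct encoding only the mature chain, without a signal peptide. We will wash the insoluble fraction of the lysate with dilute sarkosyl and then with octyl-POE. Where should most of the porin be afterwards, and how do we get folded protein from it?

An earlier wash can change what a later detergent dissolves, and your sequence resembles a known example. Sarkosyl can leave a recombinant porin insoluble in detergent that extracts it from untreated membranes, so that good protein is mistaken for misfolded protein.

That mistake requires folded porin in the membrane to begin with. Without a signal peptide, yours isn't exported, and should accumulate as cytoplasmic inclusion bodies.

Expect it in the final pellet, and read that in the ordinary way, as aggregated protein. Keep your washes, dissolve the pellet in 8 M urea, spin out the debris, and screen for refolding by dilution into detergent.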